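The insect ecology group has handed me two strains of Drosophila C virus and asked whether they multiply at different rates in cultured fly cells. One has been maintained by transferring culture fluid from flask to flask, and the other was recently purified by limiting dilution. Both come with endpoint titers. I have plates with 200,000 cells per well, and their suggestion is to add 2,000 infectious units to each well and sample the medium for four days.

Their suggestion works out to an MOI of 0.01, and I would not trust that dose alone. Repeated fluid transfer can enrich defective genomes that go uncounted in a titration yet compete with intact virus. I could end up ranking the ways these stocks were kept.

I need a series of 200, 2,000 and 20,000 units per well, giving MOIs of 0.001, 0.01 and 0.1. Each strain gets three wells per dose from the same cell suspension. My conclusion will rest chiefly on 0.001, where initial coinfection is rarest. Should some wells fail to become infected, both strains move up to about 600 units.

Then I will ask whether the gap in log titers changes with dose, allowing for resampling of wells. A steady gap during the rise would suggest that the strains really differ. A shortfall that emerges only with heavier inocula probably comes from the stock, and I would request an independent preparation to retest the top and bottom doses. I am borrowing 0.001 from slim evidence in another virus, so these curves must justify it.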